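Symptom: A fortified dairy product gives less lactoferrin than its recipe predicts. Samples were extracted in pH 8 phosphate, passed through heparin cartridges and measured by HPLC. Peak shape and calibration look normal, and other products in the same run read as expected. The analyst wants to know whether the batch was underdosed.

Low readings can arise when food retains lactoferrin or calcium hinders capture, losses that calibration misses. Plain phosphate often suffices, but laboratories disagree on partially hydrolysed formula, for untested reasons. Spike your product, extract twice with warm buffer, and calculate 100 × (spiked − unspiked) / added. Below about 90%, use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Include all four and hold that pH. Consider two or three extractions under 100 mg/100 g. Only one laboratory supports this recipe, so recheck recovery.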